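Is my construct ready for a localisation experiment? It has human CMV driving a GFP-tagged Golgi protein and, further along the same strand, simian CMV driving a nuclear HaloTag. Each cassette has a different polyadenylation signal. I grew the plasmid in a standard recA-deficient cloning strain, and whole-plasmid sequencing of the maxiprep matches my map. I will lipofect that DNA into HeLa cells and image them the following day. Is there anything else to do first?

Go ahead and transfect the maxiprep you have. Its sequence is the appropriate check on the construct.

This promoter arrangement causes trouble when it is propagated as an adenoviral vector. As the virus grows, human and simian CMV can recombine, although they are only about 61% identical, and the gene between them can all but vanish in a few passages. For that use, you would replace one with an unrelated promoter such as EF1α and examine DNA from the final virus.

You are putting plasmid straight into cells, so no viral amplification separates the material you sequenced from the material you use. Even duplicate CMV promoters can be maintained stably in bacteria, and your preparation matches its map. You have no reason to swap promoters or set up a deletion assay.

Include a mock transfection and single-colour controls, and try two or three DNA amounts. Add the HaloTag ligand before imaging. Score cells with modest GFP expression, since an overexpressed Golgi protein can spill into other compartments.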